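Magnetic beads bearing the ACSA-2 antibody are meant to pull astrocytes out of brain tissue. From juvenile mouse forebrain they also bring many cells of the myelin-forming lineage, probably because some display the same antigen. Those cells' transcripts can then pass for astrocyte transcripts. Any method that selects by one feature takes whatever else has that feature.

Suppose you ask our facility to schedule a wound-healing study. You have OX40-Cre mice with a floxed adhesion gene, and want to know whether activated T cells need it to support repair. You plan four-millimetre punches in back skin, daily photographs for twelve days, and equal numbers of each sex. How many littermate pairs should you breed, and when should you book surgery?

Before counting animals, notice that one promoter selects your cells, in an organ where other lineages may also use it. The driver is your bead, and keratinocytes are the unintended catch. Since they close the wound, losing an adhesion gene could slow them and make T cells seem necessary. More replicates would only measure that combined effect more precisely. Nor can you remove the extra cells beforehand, as you can from a brain suspension.

The OX40-Cre knock-in recombines widely in normal epidermis and hair follicles, so we treat intact floxed animals as knockouts in both T cells and keratinocytes. Breed your mice as marrow donors, with Cre-positive mice bearing wild-type target alleles as control donors. Order irradiation for congenically marked, Cre-negative hosts, and base your sample size on the variability of healing in such recipients. Book surgery eight to twelve weeks after transplantation, with a blood test for chimerism just beforehand.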